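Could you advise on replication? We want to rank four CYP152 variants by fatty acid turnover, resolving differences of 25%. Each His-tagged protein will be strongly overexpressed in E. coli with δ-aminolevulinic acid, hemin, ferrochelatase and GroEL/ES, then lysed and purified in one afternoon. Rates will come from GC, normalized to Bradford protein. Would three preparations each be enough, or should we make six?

Before choosing a number, look at the denominator: it includes every enzyme molecule, whether or not its cofactor is present. Strong expression can leave many sites vacant. If the vacant fraction differs consistently between proteins, replication only makes the biased comparison more precise.

Two of your variants with identical turnover, but heme occupancies of 40% and 55%, would seem to differ by nearly 40%. That exceeds your threshold, and you could pick the wrong winner with excellent statistics.

Such occupancies are realistic for CYP152s even in fully supplemented cultures, though the cause is unresolved. Give each preparation an extra day. Add 0.02 mg hemin per mg total protein to the clarified lysate, incubate for 16 hours, and centrifuge before Ni-NTA and desalting. Expect roughly 75% loading and 1.5-fold more holoenzyme, but verify each variant with a pyridine hemochromagen assay. Check too that fatty acid shifts the spectrum toward 390 nm, since the assay includes nonspecifically bound hemin. Start with three preparations treated this way, and let their scatter in turnover per heme decide whether you need more.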